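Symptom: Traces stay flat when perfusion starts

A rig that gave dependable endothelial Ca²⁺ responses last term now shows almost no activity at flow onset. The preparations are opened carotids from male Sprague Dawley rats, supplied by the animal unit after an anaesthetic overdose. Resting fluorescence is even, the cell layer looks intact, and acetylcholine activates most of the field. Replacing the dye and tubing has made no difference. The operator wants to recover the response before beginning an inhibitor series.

The leading suspect is the euthanasia product. Pentoject can virtually abolish flow signalling, while an equal dose of Euthatal leaves it intact, yet both may be logged simply as pentobarbital. Extra rinsing is unlikely to help. A good acetylcholine response does not exclude this fault, since the agonist probably acts downstream of the suppressed step.

1. Ask the unit exactly what the rats received, now and last term. Record every drug, with the brand, manufacturer, batch and excipients of any pentobarbital.

2. Verify perfusion by collecting the outflow. Shear is 6ηQ/(wh²), for viscosity η in poise, flow Q in cm³/s, channel width w in cm and fluid gap h over the endothelium in cm. Aim for 2–2.5 dyn/cm².

3. Replace the saline with a fresh batch containing 5 mM glucose and 2 mM pyruvate. Missing pyruvate trims peaks by only about a quarter, so it cannot explain near silence.

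4. Obtain arteries from rats killed by rising CO₂ at the locally approved rate. Have death confirmed by an approved technique that protects the carotids, such as femoral exsanguination. This is the decisive change.

5. Apply flow with no agonist present, rest the tissue for 20 minutes and repeat. Recovery means that nearly the entire field responds on both occasions.

6. Challenge separately with 100 nM acetylcholine and report a percentage for each stimulus. If both now fail, review dissection and loading.

7. Adopt CO₂ routinely. If pentobarbital is required, qualify the specific product by comparing its flow responses with those after CO₂ in a few animals, and requalify after any substitution or reformulation. Do not treat the earlier flat traces as evidence of shear insensitivity.

Support for this diagnosis is confined to one laboratory's work on young adult male rat carotids, and the role of excipients remains uncertain. Steps 4 and 5 test whether it explains your fault.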